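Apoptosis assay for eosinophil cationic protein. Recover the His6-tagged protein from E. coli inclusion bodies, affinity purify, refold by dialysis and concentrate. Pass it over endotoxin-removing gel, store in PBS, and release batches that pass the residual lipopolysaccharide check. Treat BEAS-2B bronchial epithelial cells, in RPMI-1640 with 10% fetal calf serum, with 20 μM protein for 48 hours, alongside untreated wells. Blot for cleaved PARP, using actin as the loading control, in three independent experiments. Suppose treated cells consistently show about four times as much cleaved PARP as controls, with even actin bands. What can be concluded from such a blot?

Caspases 3 and 7 cut PARP to an 89 kDa fragment during apoptosis. A fourfold increase in three independent experiments, with even actin, therefore reflects a reproducible rise in caspase activity that unequal loading cannot explain.

With a protein made in E. coli, it is natural to ask whether endotoxin is responsible, especially as 20 μM is roughly 0.3 mg/mL and this cationic protein can bind lipopolysaccharide. However, the batches have been affinity purified, passed over endotoxin-removing gel and checked. Even a generous residue of one endotoxin unit per microgram of protein would give only roughly 30 ng/mL in the well. Bronchial epithelial cells respond to such amounts, if at all, mainly by releasing cytokines, and killing them generally takes micrograms per millilitre or more. The check would have to have missed an enormous amount for endotoxin to explain this blot. Small molecules from purification, such as denaturant and imidazole, are largely removed by dialysis and exchange into PBS. Meanwhile, tens of micromolar is a range in which eosinophil cationic protein, a membrane-active granule toxin, would be expected to injure cells.

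The blot averages over the culture, so the fourfold figure describes the amount of cleaved PARP and does not give the percentage of cells dying. The conclusion is that recombinant eosinophil cationic protein, at 20 μM for 48 hours, induces PARP cleavage indicative of apoptosis in BEAS-2B cells.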